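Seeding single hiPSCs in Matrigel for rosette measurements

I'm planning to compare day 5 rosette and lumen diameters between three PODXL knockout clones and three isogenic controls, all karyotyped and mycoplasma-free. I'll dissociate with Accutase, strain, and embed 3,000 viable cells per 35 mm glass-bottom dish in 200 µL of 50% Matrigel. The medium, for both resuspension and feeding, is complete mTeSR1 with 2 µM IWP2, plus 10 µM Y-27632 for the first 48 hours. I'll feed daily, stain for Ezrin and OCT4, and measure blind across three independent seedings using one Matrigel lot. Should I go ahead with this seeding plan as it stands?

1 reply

With a PODXL knockout, my first thought is whether the genotypes would start from the same kind of object. Podocalyxin is anti-adhesive, so stickier knockout cells might form aggregates that later read as larger rosettes. However, you are straining the suspension, and 3,000 cells in 200 µL is only 15 per microliter, or about 0.4 mm between neighbors when evenly dispersed. Once the gel sets, merging should be uncommon. Half-strength Matrigel normally gels well enough to hold that arrangement, and a single lot keeps its properties comparable.

Survival is the next consideration, since isolated hiPSCs die readily and selective loss could skew the sizes. You have Y-27632 in the resuspension medium as well as the feed, so the cells are protected inside the gel from the start. ROCK inhibition does affect apical contractility and lumen opening, but all six clones get the same exposure, followed by three days without it. I see no reason to alter that window.

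IWP2 might look like a threat to pluripotency, but it blocks Wnt secretion, and primed cells in mTeSR1 depend mainly on FGF2 and TGFβ. Here it should help suppress spontaneous differentiation, and OCT4 will show whether either genotype has drifted by day 5.

The one point that survives concerns the readout. Podocalyxin links to Ezrin at the apical membrane, directly and through NHERF proteins, so the knockout could have weaker apical Ezrin even where a cavity is present. If you define lumens by a fixed Ezrin intensity threshold, dimmer staining could pass for a smaller or missing lumen, and blinding would not correct that. This is only a risk, as Ezrin has other membrane anchors, and it has no bearing on how you plate the cells.

So yes, go ahead with the seeding as written; I'm quite confident it suits the comparison. When you stain, include phalloidin and trace the cavity boundary from that, using Ezrin to support its apical identity.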